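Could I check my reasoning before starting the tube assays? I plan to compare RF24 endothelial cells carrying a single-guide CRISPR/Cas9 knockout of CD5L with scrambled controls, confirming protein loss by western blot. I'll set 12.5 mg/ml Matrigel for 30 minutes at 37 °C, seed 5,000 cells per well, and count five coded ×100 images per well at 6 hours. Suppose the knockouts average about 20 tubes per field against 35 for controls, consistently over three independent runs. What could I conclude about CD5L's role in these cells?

Going from 35 to 20 tubes is a drop of about 43%, so the question is what else could produce that much. Slower growth is a poor candidate. With a doubling time of roughly a day, controls would gain at most about 20% in six hours, against their 75% advantage in tubes. Sparse seeding could magnify small differences, but assuming a 96-well plate, you will have roughly 150 cells per mm², or a few hundred per field. That is enough to form networks, provided you seed equal numbers of viable cells.

Editing damage is the other candidate. Acute stress from cutting fades within days, while selection and expansion usually take weeks. An off-target mutation would persist through all three runs, but it would have to hit a gene that matters for network formation in a large share of the cells. That is unlikely with a well-chosen guide in a healthy pool, although a single clone deserves more caution.

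With protein loss confirmed, you could reasonably conclude that CD5L supports tube formation by RF24 cells on Matrigel, with some network forming without it. Go ahead as planned. A second guide or a rescue would firm up the attribution.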